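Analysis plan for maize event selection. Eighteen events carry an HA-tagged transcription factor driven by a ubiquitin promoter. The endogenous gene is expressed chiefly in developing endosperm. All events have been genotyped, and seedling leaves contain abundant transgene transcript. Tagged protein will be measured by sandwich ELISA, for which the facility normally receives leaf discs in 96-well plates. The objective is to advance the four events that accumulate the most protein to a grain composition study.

Sample developing endosperm, at the stage when the endogenous gene peaks, before excluding any event. A factor transcribed throughout the plant may be degraded in leaves yet build up in its usual tissue. Leaf ELISA values could therefore sit at background for excellent events.

1. Pilot transgene-positive endosperm against leaves from a few events. Use matching nontransgenic extracts to set each tissue's background, and transfected protoplasts solely to confirm detection. Support for this tissue choice is limited and qualitative, so leaf discs remain acceptable if they read reliably.
2. Assay every event in the successful tissue at one developmental stage. Rank by background-corrected tagged protein per milligram of total protein.
3. Investigate transcript-positive blanks by exposing live leaf protoplasts from those events to 50 µM MG132 or DMSO. Lyse at zero, two and four hours. Signal emerging only under MG132 will be read as suggesting proteasomal turnover. Inhibitor in the lysis buffer is no substitute, because it arrives after the loss.
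4. Test function separately by mutant complementation, since the tag may impair activity and abundance may not predict grain composition.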